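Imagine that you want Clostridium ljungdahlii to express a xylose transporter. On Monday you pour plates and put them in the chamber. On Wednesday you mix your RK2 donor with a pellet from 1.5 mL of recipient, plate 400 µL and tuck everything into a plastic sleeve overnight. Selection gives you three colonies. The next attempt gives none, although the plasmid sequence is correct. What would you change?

Look at that sleeve of two-day-old plates. It keeps the mating wet, and wet cells probably cannot stay in contact. Instead, dry your agar unsealed at 37 °C for a day or two, then make it anaerobic. You also need more cells, because only a few per million receive the plasmid. Pellet 40 mL of each partner, spread them together in about 100 µL, and let them dry completely overnight in the anaerobic incubator, without the sleeve. How much you gain is uncertain, so try the same mixture on fresh plates alongside.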